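When does "no response" really mean no response? I have been reading about embryonic neurons grown on stripes of a guidance protein. A dose that repels one population leaves another scattered evenly, as though indifferent. Given about five times more protein, the second population gathers on the stripes.

What I take from this is that a test can visibly succeed on one target while being too weak for another in the very same dish.

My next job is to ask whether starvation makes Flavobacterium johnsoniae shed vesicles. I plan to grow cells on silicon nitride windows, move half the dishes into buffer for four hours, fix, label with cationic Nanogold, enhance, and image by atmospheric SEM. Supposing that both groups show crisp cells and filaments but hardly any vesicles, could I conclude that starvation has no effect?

I would be letting the easiest objects vouch for the hardest, although anything below the detection threshold looks the same whether it is rare or plentiful. My crisp cells are the repelled neurons, and my vesicles are the seemingly indifferent ones. Even a large rise in shedding could pass unnoticed, so I could conclude nothing.

The resemblance doesn't extend to the cure, because I have no grounds for thinking that fivefold more gold would work. Enhanced Nanogold shows vesicles poorly, probably by putting too little metal on them, and counting them takes a membrane counterstain. After the gold I will work in the hood, washing between steps: 2% osmium tetroxide with ferricyanide, 1% thiocarbohydrazide, 2% osmium again, 2% uranyl acetate overnight in the cold, and 0.4% lead citrate. I will believe a low count only if purified vesicles show up under that treatment.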